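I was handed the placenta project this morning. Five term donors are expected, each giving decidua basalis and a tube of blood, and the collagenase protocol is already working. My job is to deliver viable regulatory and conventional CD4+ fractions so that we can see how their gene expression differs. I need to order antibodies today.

I'll need CD26. My CD25/CD127 template can stay for blood, but it would miss decidual Tregs bearing CD127, so there I'll take CD25-high CD26-low. For the comparator I want everything CD25-low/intermediate, with some clearance below the Tregs. I won't trim away PD-1-high cells, as the FOXP3-negative ones are likely ordinary effectors, and without them I could mistake activation for lineage. Support is thin and other groups' results vary, so I'll also order FOXP3 and Helios antibodies and compare both gates' purity and recovery on fixed spare digest.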